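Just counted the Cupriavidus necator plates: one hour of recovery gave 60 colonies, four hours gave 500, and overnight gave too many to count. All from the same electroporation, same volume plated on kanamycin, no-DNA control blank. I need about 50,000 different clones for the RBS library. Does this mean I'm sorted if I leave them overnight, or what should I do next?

Not yet. Most of the overnight increase is probably the same transformants dividing, which gives you more colonies but no more variants. C. necator can double in about two hours or less in rich medium, so even the eightfold rise by four hours may mix better recovery with some growth. The blank control shows that selection works, but says nothing about diversity.

First work out the yield of the whole electroporation by multiplying colonies by total recovery volume over volume plated, and by any dilution. If you plated 100 µL of 1 mL, that is 600 transformants at one hour and at most about 5,000 at four hours, so you'd need somewhere between 10 and 80 such pulses. If you plated only 1 µL's worth, you may already be there.

For the next attempt, I'd do this:

- Recover for about two hours at 30°C. Plate dilutions with and without kanamycin at one, two and four hours. Resistant counts rising while total counts stay flat indicate real recovery, whereas both rising together indicates division.
- Use supercoiled, desalted library DNA amplified in E. coli, after confirming that this stage has enough clones. Compare 100 ng, 500 ng and 1 µg per pulse.
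- Use fresh, concentrated cells harvested at OD600 about 0.4 to 0.6 and washed thoroughly, then pool as many pulses as the counts require.
- Spread the pool on large selective plates, then scrape and freeze it. Plates reduce competition, which matters because strong RBS variants may grow more slowly.

If 50,000 is the number of designed variants, aim for 150,000 independent transformants to cover about 95% of an evenly distributed library. Amplicon sequencing of the RBS region, alongside the input DNA, will show what you actually captured.

If you remain more than about tenfold short, switch to conjugation from E. coli S17-1, provided your vector has an oriT. A restriction-deficient C. necator host is the other good option if you want to keep electroporating.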